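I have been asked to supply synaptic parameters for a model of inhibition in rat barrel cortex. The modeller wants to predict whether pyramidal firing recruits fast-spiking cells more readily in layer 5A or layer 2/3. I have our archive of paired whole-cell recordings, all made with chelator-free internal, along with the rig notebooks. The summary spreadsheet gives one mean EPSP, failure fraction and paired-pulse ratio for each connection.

Those averages could build a recording artefact into the prediction. In layer 5A, dialysing the presynaptic cell seems to increase release without any chelator, almost doubling EPSPs over 20–30 minutes and reducing failures and paired-pulse ratio. Layer 2/3 inputs stay steady, so the error will not cancel. I would probably make layer 5A alone too strong, too reliable and too depressing.

I will recover pyramidal break-in times from the notebooks and realign the sweeps. Then I will calculate amplitude, failure fraction and mean EPSP2 divided by mean EPSP1 for the first ten minutes, and again after 30 minutes. Pairs found after long searches cannot supply early values. The modeller gets the early set as my best estimate of intact synapses, plus the plateau set to test whether the layer ranking survives.

Because the presynaptic explanation has limited support, I will also request recordings in which one partner is replaced after at least 45 minutes, testing each direction separately. Whichever fresh cell restarts the growth tells me whose clock to use.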